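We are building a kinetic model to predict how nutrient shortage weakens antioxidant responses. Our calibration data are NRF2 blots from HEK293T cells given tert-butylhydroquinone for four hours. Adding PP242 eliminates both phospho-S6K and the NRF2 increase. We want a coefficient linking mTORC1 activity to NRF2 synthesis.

A band reflects everything a drug hits. Define induction, I, as normalized NRF2 with activator minus without. In a simple additive model, I(vehicle) − I(PP242) = M + X, the mTOR and off-target contributions. Neither phospho-S6K nor NRF2's brief lifetime separates them.

Torin1, at equal phospho-S6K and phospho-4E-BP1 suppression, should share M but probably not X. Therefore measure I under Torin1, adding rapamycin and starvation. Intact induction, which can occur in HEK293T, implies M is near zero, leaving your coefficient unsupported. Reports are sparse and conflicting, so measure this before fitting.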